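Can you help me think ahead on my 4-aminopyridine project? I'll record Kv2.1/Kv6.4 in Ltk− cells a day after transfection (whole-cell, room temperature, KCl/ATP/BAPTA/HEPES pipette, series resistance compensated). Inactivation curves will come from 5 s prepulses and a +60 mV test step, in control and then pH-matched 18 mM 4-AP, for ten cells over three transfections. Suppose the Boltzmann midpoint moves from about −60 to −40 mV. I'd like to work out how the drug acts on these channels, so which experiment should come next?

I start from what the test step measures, which is the current still available after five seconds at each prepulse voltage, summed over every channel in the cell. A midpoint moving from −60 to −40 mV suggests that less inactivation occurs at negative voltages, but I want to know what I'd see if the drug left gating alone.

Since drug always follows control, I first consider drift during dialysis. It would have to supply most of 20 mV in the positive direction, consistently across ten cells. Whole-cell drift is more usually a few to perhaps ten millivolts negative, as a rough estimate, and dephosphorylation of Kv2.1 also tends to shift gating negatively. That would hide some of this effect, so I don't think drift explains it.

I also wonder about Kv2.1 homomers, which can form alongside the heteromers and inactivate at considerably more positive voltages. Preferential block of heteromers could move a normalised curve without altering either population's gating. That would need a substantial homomer fraction and strong selectivity, and a control midpoint near −60 mV suggests that heteromers dominate. I can check this in the same recordings. Selective block would give a large loss of absolute current and should leave a second component visible in the control curve, whereas relief of inactivation could preserve or increase current after prepulses near −60 mV.

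My working reading is therefore that 4-AP opposes the closed-state inactivation that Kv6.4 promotes, and I would next measure its onset and recovery directly. From a fully recovered state near −110 mV, I'd step to about −60 mV, where few channels open, for durations from tens of milliseconds to ten or more seconds, then test at +60 mV. I'd pair that with a recovery protocol, in control, drug and washout, and run Kv2.1 alone for comparison. I expect slower or less complete entry into inactivation in the heteromer, while faster recovery would indicate that the drug also destabilises the inactivated state.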